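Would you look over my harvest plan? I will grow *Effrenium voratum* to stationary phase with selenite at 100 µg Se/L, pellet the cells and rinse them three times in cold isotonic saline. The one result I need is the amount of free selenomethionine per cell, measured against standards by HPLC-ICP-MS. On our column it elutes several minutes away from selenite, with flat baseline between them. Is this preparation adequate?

Your preparation is fine. The choice of rinse becomes important when someone reports selenite from these cells, expresses organic selenium as a share of the total, or integrates a peak that selenite overlaps. Saline alone leaves more selenite in the extract than saline containing 25 mM phosphate, so those results shift with the preparation.

You are measuring the absolute amount of an organic compound that is fully resolved from selenite. Organic selenium changes little with the wash, and leftover selenite enters neither your peak area nor your denominator, which is a cell count. Phosphate would gain you nothing.

Pellet the culture at 5,700 × g for 20 minutes at 4 °C. Carry out your three cold saline rinses, recovering the cells each time at 3,800 × g for 10 minutes at the same temperature. Count the cells you recover, so that handling losses do not bias the result. Then extract, quantify selenomethionine against your standards and divide by that count. Keep the plain saline as planned.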